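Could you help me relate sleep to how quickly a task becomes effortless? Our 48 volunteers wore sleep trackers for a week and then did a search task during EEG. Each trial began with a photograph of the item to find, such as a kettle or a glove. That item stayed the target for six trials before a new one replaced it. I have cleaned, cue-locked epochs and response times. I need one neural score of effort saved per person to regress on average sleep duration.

The tempting score is the drop in the parietal late positive component (LPC). With photographs, that could reverse your conclusion. The same window can hold a frontocentral negative slow wave that shrinks with repetition, so people whose component shrinks most would appear to add the most effort.

Before looking at sleep, reference to averaged mastoids and subtract a 200 ms pre-cue baseline. Collapse over repetitions, plot Fz, Cz and Pz, and map 475–700 ms. If you find a sustained frontocentral negativity, use signed mean Cz voltage in that window:

Score = mean of presentations 2–6 − presentation 1.

Higher scores mean more shrinkage. Calculate separate scores for the N2 (200–250 ms, Cz) and N400 (350–450 ms, sites from the collapsed map). If the late effect matches the N400 in repetition pattern and topography, any link with sleep may concern familiarity.

Then run your regression, calling the outcome slow-wave reduction. Evidence for this interpretation is limited, and the score is no pure measure of effort, so check whether it tracks each person's gain in response speed.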